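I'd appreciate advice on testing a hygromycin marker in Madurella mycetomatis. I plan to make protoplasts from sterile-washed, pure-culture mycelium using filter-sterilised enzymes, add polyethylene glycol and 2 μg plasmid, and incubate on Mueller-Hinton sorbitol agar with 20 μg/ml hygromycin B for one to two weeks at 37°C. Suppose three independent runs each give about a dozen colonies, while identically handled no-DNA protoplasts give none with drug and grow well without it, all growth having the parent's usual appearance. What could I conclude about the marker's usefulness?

Hygromycin B blocks protein synthesis, and the usual resistance marker encodes a phosphotransferase that inactivates it. Polyethylene glycol lets a small fraction of protoplasts take up plasmid, while sorbitol keeps them from bursting as they rebuild their walls. A useful marker allows those that express the gene to form colonies at a drug concentration that stops the rest.

Your controls test both sides of this. Good growth without drug shows that the protoplasts survive handling and regenerate. The absence of growth from no-DNA protoplasts on drug shows that 20 μg/ml suppresses the parent for the whole incubation on this medium, and that spontaneous resistance is rare.

One to two weeks is long enough for a naturally resistant contaminating fungus to appear, so it is fair to ask whether that could account for the colonies. However, a contaminant from the mycelium, enzymes, medium or handling would reach the no-DNA plates too. You have roughly 36 colonies with plasmid and none without, across three independent runs. It would have to enter only with the DNA, do so in similar numbers each time, and also look like M. mycetomatis. With a pure starting culture, sterile preparation and the parent's appearance throughout, that is too unlikely to change the interpretation.

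You could conclude that hygromycin resistance works as a selectable marker in this strain, giving reproducible recovery with no detectable background at 20 μg/ml. The yield is about six resistant colonies per microgram of plasmid, which is modest but practical for introducing constructs when you need only a few independent lines. Pick colonies onto fresh selective agar and do the usual PCR for the marker as you establish the lines you want to keep. These selection conditions are suitable to carry forward.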